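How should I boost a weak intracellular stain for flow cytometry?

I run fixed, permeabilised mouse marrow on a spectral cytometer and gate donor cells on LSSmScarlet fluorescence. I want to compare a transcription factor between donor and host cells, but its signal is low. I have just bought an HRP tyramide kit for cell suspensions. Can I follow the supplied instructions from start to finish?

Skip the peroxide block, or you may lose your donor gate. Even 0.3% H₂O₂ for 15 minutes at room temperature can wipe out LSSmScarlet fluorescence, making donor cells look like host cells. Try a bright far-red conjugated secondary first, especially as marrow is rich in peroxidase. If you still need tyramide, run an unblocked tube without HRP conjugate to assess background. The amplification buffer also contains a little peroxide, with uncertain effects, so develop briefly and compare red intensity and donor percentage against a buffer-only aliquot.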